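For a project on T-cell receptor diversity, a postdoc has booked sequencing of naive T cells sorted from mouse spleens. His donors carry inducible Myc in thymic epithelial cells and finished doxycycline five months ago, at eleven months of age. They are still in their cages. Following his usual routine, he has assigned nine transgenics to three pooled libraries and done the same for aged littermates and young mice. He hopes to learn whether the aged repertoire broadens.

The pooling is the step to change, because it will probably mix two kinds of donor beyond recovery. Roughly two of every three induced mice keep a small, aged thymus. Reporter expression is similar with or without regrowth, so it cannot guide the pooling either.

Classify donors while they are alive, and make one library per mouse. First image separate young, old and induced animals by ultrasound, count their thymic cells, and fit cell number against volume. A workable boundary for enlargement is the volume corresponding to one and a half times average old-control cellularity. Apply it to every donor before harvest or any immunization.

Compare enlarged donors with both unenlarged transgenics and doxycycline-treated littermates, using young mice as the benchmark. The unenlarged animals show what the transgene does without regrowth. Give the overall genotype comparison too.

Nine responders will take at least 27 induced mice, and more for safety. That yield is poorly established, so track your own. Finally, count splenic naive cells before settling library input, as recovery may be only partial.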